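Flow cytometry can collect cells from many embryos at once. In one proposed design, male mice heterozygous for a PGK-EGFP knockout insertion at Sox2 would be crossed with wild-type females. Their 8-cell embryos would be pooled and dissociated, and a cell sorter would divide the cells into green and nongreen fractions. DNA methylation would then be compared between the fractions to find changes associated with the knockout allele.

In mouse embryos, paternal PGK-EGFP at Sox2 is weak until the blastocyst stage. A nongreen 8-cell fraction therefore risks containing carriers, which would dilute any methylation difference. Whether a cytometer can resolve this faint signal needs checking. Sort single cells from a pilot batch, record each cell's fluorescence at fixed settings, and genotype it by PCR. Use the gate only if fluorescence matches genotype. Otherwise, sort intact embryos from the early blastocyst stage after checking colour against genotype there, or keep the 8-cell stage and genotype each embryo before pooling.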